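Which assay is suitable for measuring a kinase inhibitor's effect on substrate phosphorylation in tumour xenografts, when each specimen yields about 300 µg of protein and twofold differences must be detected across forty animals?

A plate-based sandwich immunoassay for the phosphorylated and total substrate is the best fit, ideally Meso Scale Discovery (MSD) for its wide dynamic range. It typically needs 10 to 25 µg per well, and replicate variation of around 10 to 15% easily resolves twofold changes. Forty samples in duplicate fit on one plate, leaving sixteen wells for standards and blanks.

Collect tumours at a fixed time after dosing and snap-freeze immediately, because phosphorylation changes within minutes of excision. Avoid necrotic tissue and lyse cold with protease and phosphatase inhibitors. Titrate pooled vehicle lysate to find the linear range, then load equal protein and analyse log-transformed phospho-to-total ratios. Variation between tumours will dominate, so aim for eight to ten animals per group.

Check whether the antibodies also recognise the mouse protein, since host stroma can distort the result, and confirm specificity by blotting a few vehicle and treated samples.

A conventional sandwich ELISA works well if there is no MSD reader, though its narrower range makes dilution more critical. Without a matched antibody pair, use capillary immunoassay, such as Simple Western, or fluorescent Western blots with a shared reference on each gel. Targeted mass spectrometry is the fallback when no site-specific antibody exists. Consider it too if your antibody binds either or both of two neighbouring phosphosites, as with 4EBP1 Thr37/46, since protein that loses one phosphate still binds and inhibition may be understated. To check, capture the digested peptide with that antibody and quantify the singly and doubly phosphorylated forms separately against spiked, isotope-labelled standards.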